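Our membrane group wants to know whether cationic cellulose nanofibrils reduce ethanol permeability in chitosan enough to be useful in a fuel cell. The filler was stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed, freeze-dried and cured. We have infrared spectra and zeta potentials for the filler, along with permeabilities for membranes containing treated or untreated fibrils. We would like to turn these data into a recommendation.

A permeability difference can reflect cationization only if the filler retained silane, so begin with a mass balance.

The silane available for curing equals the amount added minus the amount discarded with the liquid and washes. Small, uncondensed silanols wash out readily, and condensation is slow at pH 4. The amount discarded can therefore approach the amount added, leaving you to compare two membranes that both contain plain cellulose.

It follows that condensation should precede washing. Although this mechanism is only probable, it points to the working remedy. If your filler lacks positive charge and alkyl bands near 2850 and 1467 cm⁻¹, remake it at pH 8. Hydrolyze about 60 mmol of silane per gram of cellulose for two hours, then react it with the fibrils for 24 hours in roughly 2:1 water/methanol at room temperature. Wash, freeze-dry, cure at 110–150 °C for one to three hours, and verify retention after ethanol washing.

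Then compare treated and untreated fillers at equal loading, alongside unfilled chitosan. Measure power too, because the modified filler can lower it, possibly through aggregation.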